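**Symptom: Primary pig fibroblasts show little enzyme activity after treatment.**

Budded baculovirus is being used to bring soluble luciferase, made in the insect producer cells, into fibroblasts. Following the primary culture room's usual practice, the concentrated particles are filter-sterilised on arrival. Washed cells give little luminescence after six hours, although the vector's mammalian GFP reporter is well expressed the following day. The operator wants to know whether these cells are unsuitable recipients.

**Check the stock first.** GFP expression shows that particles enter, but it does not show that they still contain enzyme. A concentrate can lose much of its protein-delivering capacity on filtration and still transduce normally.

**Confirm the cause.** Take concentrate that has not been through the room's filter and divide it in two. Filter one half, titre both, and treat fibroblasts with the same non-saturating number of transducing units per cell. Compare washed-cell luminescence at six hours and GFP at 24 hours. A fall in luminescence alone points to cargo loss. Assaying the suspension will not help, since released luciferase can remain active. The size of the loss for this enzyme has to be measured.

**Correct the procedure.** Filter the clarified harvest through 0.45 µm PVDF while it is dilute. Collect the virus in sterile tubes at 80,000 × g for 90 minutes, resuspend gently in cold sterile PBS and aliquot aseptically. Leave any existing unfiltered concentrate unfiltered. Neither route ensures sterility, so culture a sample before bringing it in, and remake contaminated lots.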